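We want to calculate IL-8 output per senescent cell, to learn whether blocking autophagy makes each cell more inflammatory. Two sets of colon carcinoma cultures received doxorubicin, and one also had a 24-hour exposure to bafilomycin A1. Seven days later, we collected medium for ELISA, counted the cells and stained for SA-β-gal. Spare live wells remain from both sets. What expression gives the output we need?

A blue cell arises when senescence coincides with working lysosomal β-galactosidase. Ignoring background, blue count B = dS, where S counts senescent cells and d is their chance of staining. Dividing secretion Q by B thus inflates output by 1/d. Bafilomycin can hold d near zero a week after removal, making that error enormous.

Estimate S independently as Nf, where N counts all cells and f is the fraction enlarged, p21-positive and unlabeled after 24 hours with EdU. Output is Q/(Nf), assuming senescent cells dominate secretion. This score needs validation, so compare it with DNA content and, in doxorubicin-only wells, with staining.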